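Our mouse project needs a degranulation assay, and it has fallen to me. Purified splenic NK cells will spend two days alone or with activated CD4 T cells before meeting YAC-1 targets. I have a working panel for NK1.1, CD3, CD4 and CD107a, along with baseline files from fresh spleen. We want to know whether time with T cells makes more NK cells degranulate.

A CD107a percentage comes from whichever cells the gate admits, and surface staining can reflect a cell's recent neighbours. Human NK cells cultured with activated T cells can gain CD3 and look CD4-dim, so a double-negative gate probably drops those that made contact. I'll therefore label my purified NK cells with CFSE before combining cultures, and score CD107a among live, dye-positive singlets everywhere, keeping CD3-positive and CD4-dim cells. Since I'm extrapolating from limited human evidence, I'll confirm NK1.1 and measure what fraction the conventional gate would lose for each mouse.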